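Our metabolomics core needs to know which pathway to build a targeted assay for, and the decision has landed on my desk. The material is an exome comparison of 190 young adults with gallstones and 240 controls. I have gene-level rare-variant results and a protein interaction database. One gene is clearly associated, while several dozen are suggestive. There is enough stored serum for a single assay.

The standard move would be to carry forward genes with FDR below 0.05, but that leaves me one gene and no pathway. HotNet2 cannot grow a module from it, because it essentially sifts the genes I score. Stretching to 50 or 100 could make over half the output false, and local FDR inflections swing between too strict and too loose.

So I'll compute Benjamini–Hochberg q-values across every tested gene and retain those in the network with q < 0.5. If that yields under 20, which I expect, I'll use the network's top 20 by p-value. Their heat will be −log p, with zero elsewhere. Connectivity can then help distinguish real near misses from lucky ones.

I'll send the core all four δ results, marking stable genes and their individual support, and list our main hit separately if it is isolated. This cutoff has only simulation behind it, so before we thaw serum I'll repeat everything from association testing onward with shuffled labels. Unconnected causal genes may leave me no pathway to recommend.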